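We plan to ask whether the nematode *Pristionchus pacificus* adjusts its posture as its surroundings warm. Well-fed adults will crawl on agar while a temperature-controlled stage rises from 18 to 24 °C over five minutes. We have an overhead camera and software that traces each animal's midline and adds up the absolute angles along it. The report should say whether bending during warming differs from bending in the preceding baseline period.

A quick report of "no effect on bending," based on a level angle sum, would claim more than that number can show. In food-deprived adult *C. elegans* crawling forward, a slow oxygen decline reduces regular undulation and increases turning while the sum barely shifts, probably because the changes cancel. Such masking is not established for warming or for fed *Pristionchus*, so a flat total here would leave our question open. We will measure both patterns as well as the total.

1. We will express each frame as 24 signed angles between body segments, omitting frames without a reliable midline, such as unresolved coils.

2. We will pool wild-type *Pristionchus* postures and run principal component analysis to obtain their basic shapes, or eigenworms. One set will serve for both baseline and warming. Because the species is different, we will plot the first two to check that they describe its crawling wave.

3. We will subtract each angle's mean over time, project onto the eigenworms, rebuild the posture from the first two, and restore the means. This is the undulation mode. Subtracting it from the original angles gives the turning mode.

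4. In every frame, we will sum the absolute angles separately for undulation, turning and the original posture. Each needs its own calculation, since the two mode amplitudes do not generally add up to the total.

5. Using forward movement only, we will align the three amplitudes to the onset of warming and average them within each animal over baseline and over the ramp. Animals will be the replicates for the differences between these periods.

The main figure will show all three time courses. If either mode changes clearly across animals, we will report a posture change during warming, whatever the total does.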